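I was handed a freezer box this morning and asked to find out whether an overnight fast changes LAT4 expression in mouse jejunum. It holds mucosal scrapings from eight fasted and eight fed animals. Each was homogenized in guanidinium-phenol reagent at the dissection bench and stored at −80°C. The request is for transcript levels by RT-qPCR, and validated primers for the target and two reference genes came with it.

Does it matter that these were scraped? It would if I had to blot the transporter. LAT4 protein can break down in scrapings, probably because damaged cells meet the gut's digestive proteases. For that job I would want fresh intestine, washed well, with the villi detached in cold EDTA before lysis.

Here, though, I am measuring mRNA. Proteases do not cut it, and the guanidinium reagent inactivated RNases at the bench. Scraped mucosa is suitable material, so I have no reason to ask for more mice.

I will extract the RNA, treat it with DNase, and check purity and integrity as I always do. Then I will reverse-transcribe equal amounts and run the plate with no-template and no-reverse-transcriptase controls. Provided both reference genes hold steady with fasting, I will subtract their mean Ct from the target Ct for each mouse. I will compare those ΔCt values between groups and express the fold change as 2^(−ΔΔCt), with fed mice as the baseline. My report will describe the result as transcript abundance.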